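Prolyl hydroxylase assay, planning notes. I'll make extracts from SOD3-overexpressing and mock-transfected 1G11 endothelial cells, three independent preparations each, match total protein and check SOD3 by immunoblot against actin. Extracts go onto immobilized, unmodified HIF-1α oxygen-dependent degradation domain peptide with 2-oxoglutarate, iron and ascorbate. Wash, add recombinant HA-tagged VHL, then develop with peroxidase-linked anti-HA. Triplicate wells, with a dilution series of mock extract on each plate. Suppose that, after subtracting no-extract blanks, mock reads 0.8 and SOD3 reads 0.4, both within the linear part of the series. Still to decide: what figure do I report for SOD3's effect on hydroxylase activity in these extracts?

My signal is bound VHL, so I first need to ask whether it could bind the peptide without hydroxylation. VHL prefers the hydroxylated proline by roughly a thousandfold. Even if only 1% of the peptide were converted, specific binding would outweigh binding to the remainder about tenfold at subsaturating VHL. The no-extract blank also contains the unmodified peptide, so I have already subtracted that contribution. With the signal also tracking the amount of extract, indiscriminate binding is a poor explanation for a gap of 0.4.

Could something run out or saturate? As a rough estimate, a well holds picomoles of peptide, while 100 µL of 100 µM 2-oxoglutarate supplies 10 nmol, and dissolved oxygen supplies about 20 nmol. Hydroxylation would barely dent either. Peptide, VHL or the peroxidase readout would reach a limit sooner, but that would flatten the mock dilution series, and both readings lie in its linear part.

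I also wonder whether SOD3 carried in the extract could alter the detection chemistry. It is washed away before VHL and the antibody are added, so enough would have to survive several washes to halve the color, which is unlikely. It could influence iron or ascorbate chemistry during the hydroxylation step, but that would still be a real difference in the activity of these extracts. It would only limit what I could say about intact cells, where oxygen and cofactors are not supplied at assay levels.

I will report that SOD3 extracts have about 50% of mock hydroxylase activity per unit protein, a roughly twofold reduction. I will read each preparation off its plate's dilution series as mock-extract equivalents, which gives 0.4/0.8 when the blank-corrected line passes through the origin, and give the spread across the three preparations. I will describe this as HIF-1α peptide hydroxylation measured by VHL capture with added cofactors.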